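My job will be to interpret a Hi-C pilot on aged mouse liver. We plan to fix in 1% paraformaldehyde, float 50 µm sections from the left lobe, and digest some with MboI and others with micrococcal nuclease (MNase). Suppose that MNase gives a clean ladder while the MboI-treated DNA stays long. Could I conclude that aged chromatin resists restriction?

I would be inferring resistance from something added outside the sample, without knowing that it got in. An agent that never arrives leaves the same result as one that arrives and fails. I think of Vibrio natriegens, where feeding a cell wall ingredient fails to rescue deletions that block its synthesis, although this works in E. coli. Possibly the cells just cannot import it.

My MboI has several cell layers to negotiate, so I could be blaming age for an effect of sectioning. Liver thicker than about 10 µm digests poorly with MboI anyway, while MNase still works. The larger enzyme may diffuse less freely, though that is untested. The ladder would therefore not support my conclusion.

I will have the pilot cut at 8–10 µm, with young liver alongside. Fixing for 4 h at 17°C makes such sections strong enough for an hour in 1.2% SDS at 65°C. After Triton and overnight MboI, I will compare smears, and consider age only if a difference remains.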